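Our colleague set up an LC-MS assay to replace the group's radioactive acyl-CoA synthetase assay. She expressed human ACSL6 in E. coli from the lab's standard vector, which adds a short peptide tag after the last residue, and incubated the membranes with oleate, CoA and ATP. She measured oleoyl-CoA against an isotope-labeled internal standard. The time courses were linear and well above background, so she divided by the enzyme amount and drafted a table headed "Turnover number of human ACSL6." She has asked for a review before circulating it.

Circulated now, the table could understate the native turnover number by roughly an order of magnitude. The mass spectrometer may measure product perfectly, but the enzyme making it has an extended C-terminus. ACSL6 tagged there can be about ten times slower than ACSL6 tagged at the N-terminus, probably because its last domain must swing shut for catalysis. Enough activity remains to give linear time courses, and only another construct will expose the loss.

I recommend recloning first. Place six histidines and a short linker after the start codon, keep the entire protein including its N-terminal segment, and put a stop codon directly after the final native residue. Make an untagged version too. Grow these, the present construct and an empty-vector control separately, because C-terminally tagged subunits can inhibit active ones in the same cell.

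Next, measure the enzyme in each membrane preparation with the same anti-ACSL6 antibody. Include the dimer near 140 kDa along with the monomer near 70 kDa.

The LC-MS readout can stay. Hold Triton X-100 around 0.1 mM, titrate ATP between 1 and 20 mM, and quench each reaction in an oleate series before 20% of the substrate is used. Subtract the empty-vector rate, divide by the ACSL6 amount, and fit Vmax and Km. With product and enzyme both expressed in moles, this Vmax is the turnover number. Report the untagged parameters wherever tagged and untagged disagree.

I would neither rescale the existing table nor defend it with literature values from other C-terminal fusions. The evidence for the tenfold penalty is narrow, other groups' findings are mixed, and her peptide may behave differently. Running her present construct beside the new ones will show whether it matters here.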